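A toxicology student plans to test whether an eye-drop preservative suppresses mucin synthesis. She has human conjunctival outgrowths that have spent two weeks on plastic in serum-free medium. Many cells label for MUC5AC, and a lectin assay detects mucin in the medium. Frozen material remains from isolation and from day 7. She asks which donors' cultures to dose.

Question 1: Do her results identify suitable cultures?

No. Labeling and release can outlast MUC5AC transcripts, perhaps through leftover stores. With no synthesis left to suppress, the preservative could look harmless.

Question 2: What should she measure first?

She should compare MUC5AC mRNA and full-size protein, around 500 kDa and above, on days 7 and 14 with each donor's fresh cells. She should also track stored and secreted mucin per microgram of cell protein.

Question 3: Which cultures qualify?

Only those sustaining all four measures qualify. Absent transcript excludes even a brightly labeled culture.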